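A DNA blot from an engineered mouse can show every expected band while an unwanted normal gene copy sits beside the mutant one. Sequencing passes the animal too. Both tests read only local structure, and the other chromosome supplies normal sequence anyway, so neither exposes the duplication.

Two drugs against one fungal enzyme can be just as misleading. In a tolerant strain, both slow growth modestly, although deleting the enzyme does more harm. Possibly neither drug inhibits it fully inside the cell. In both examples, the confirming test has the blind spot of the first.

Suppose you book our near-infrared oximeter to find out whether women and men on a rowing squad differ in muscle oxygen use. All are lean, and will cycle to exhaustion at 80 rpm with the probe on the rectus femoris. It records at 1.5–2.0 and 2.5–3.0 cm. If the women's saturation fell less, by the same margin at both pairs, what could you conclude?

Our two pairs are no more independent than the blot and the sequence, because both include the fat above the muscle. Like the two drugs, they may understate a response together. The instrument's slope calculation largely cancels a thin absorber such as pigment, but not a few millimetres of fat, whose saturation changes less during exercise. If the women have thicker fat there, identical muscle responses could appear different. Unlike a geneticist, you cannot breed out the masking element, so your checks must be indirect.

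Matching falls do not establish that dilution is small, even in rowers. We ask you to measure adipose thickness under the probe in everyone and regress each pair's fall on it, reporting the slope with its confidence interval. Look within each sex as well as overall. Also calculate 100 × (long − short)/short for total hemoglobin, where a positive value suggests layering. If falls shrink with thickness, call them probably attenuated and include thickness in the comparison. If the sexes barely overlap in thickness, report that you cannot separate a muscle difference from an effect of fat.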